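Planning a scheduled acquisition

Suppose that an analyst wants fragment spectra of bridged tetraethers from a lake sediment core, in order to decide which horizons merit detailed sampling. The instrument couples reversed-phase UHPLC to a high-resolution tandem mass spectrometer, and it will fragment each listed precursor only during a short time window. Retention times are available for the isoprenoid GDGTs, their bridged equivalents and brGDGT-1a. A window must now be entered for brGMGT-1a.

Schedule m/z 1019.994 to cover the minute following brGDGT-1a. One reversed-phase method places brGMGT-1a about 0.4 and 0.7 minutes behind that compound, as twin maxima, and practical experience with lake extracts points to the same order. A window modelled on isoprenoid GMGTs, which lead their unbridged counterparts by a few minutes, would close too soon.

In the first run, inspect the entire accurate-mass trace and target any other candidates too. Compare their fragments with published spectra to exclude brGDGT-1b, which has an identical formula. Then fix the schedule around the confirmed peaks.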